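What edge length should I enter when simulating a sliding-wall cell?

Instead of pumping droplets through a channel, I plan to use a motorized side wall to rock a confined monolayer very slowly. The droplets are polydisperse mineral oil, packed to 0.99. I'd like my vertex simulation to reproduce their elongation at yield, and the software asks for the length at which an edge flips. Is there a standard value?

There is, but expect it to miss your yield elongation. Write the distance between junction centers at a flip as ℓ = α√((1−φ)/ρ), with φ the packing fraction and ρ the droplet count per area. Princen's touching-junction rule gives α ≈ 2, which only gets the trend with packing right in layers like yours.

Fit α instead. From quasistatic tracks, plot the share of shear absorbed by shape change against elongation along the shear. Yield is where that share equals 0.5. Measure φ for each movie and tune α toward that yield point, expecting roughly double.

Watch the numerics, because simulations begin failing at ℓ√ρ = 0.3. At your packing that caps α below 3, and α = 4 would by calculation need φ of about 0.995 or more. If you hit the cap, report the remaining mismatch.

The larger value hints that contacts collapse before junctions meet, but an indirect fit and unmeasured stills can't settle that. Call your α a model calibration unless much faster filming shows early collapse.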